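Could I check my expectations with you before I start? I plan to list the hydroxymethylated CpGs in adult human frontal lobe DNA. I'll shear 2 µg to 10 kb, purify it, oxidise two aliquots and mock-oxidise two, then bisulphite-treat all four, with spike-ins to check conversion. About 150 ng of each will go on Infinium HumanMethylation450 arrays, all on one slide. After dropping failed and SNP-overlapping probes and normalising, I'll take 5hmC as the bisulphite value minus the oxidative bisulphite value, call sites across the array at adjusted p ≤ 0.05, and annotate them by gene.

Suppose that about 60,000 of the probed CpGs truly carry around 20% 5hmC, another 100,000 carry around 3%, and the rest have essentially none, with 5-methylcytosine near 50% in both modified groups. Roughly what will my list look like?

I'll start with the noise, because each 5hmC value is a difference between two measurements. Near 50% methylation, I'd roughly expect replicate beta values to have a standard deviation of 0.02 to 0.03. With two arrays per treatment, the difference has a standard error of about the same size. A 20% site therefore stands seven to ten standard errors above zero, while a 3% site stands only one to one and a half above it.

With false discovery rate adjustment and about 60,000 strong positives, the raw p cutoff should be near 0.007, or roughly three standard errors. To catch most 3% sites, I'd need a standard error below about 0.01, which duplicates are unlikely to deliver. I'm assuming a moderated test such as limma, since ordinary t-tests on duplicates would lose many strong sites too.

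I also wonder about normalisation. Forcing both treatments into one distribution would shrink the real difference, but normalising them separately or using control probes avoids that.

So I'd expect roughly 60,000 to 70,000 calls, well short of the 160,000 modified sites. The list should contain nearly all the 20% sites, perhaps 3,000 to 10,000 of the 3% sites with overestimated levels, and around a thousand false positives. About 90% or more of the weak sites will be missed, so I'd describe it as a list of strongly hydroxymethylated CpGs and would not label absent sites or genes as unmodified. Recovering most weak sites would take roughly ten to twenty arrays per treatment, or very deep targeted sequencing.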